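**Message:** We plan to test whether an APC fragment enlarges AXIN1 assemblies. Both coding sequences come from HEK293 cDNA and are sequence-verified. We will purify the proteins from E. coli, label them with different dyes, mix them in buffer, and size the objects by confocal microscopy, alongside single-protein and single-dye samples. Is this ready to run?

**Reply:** Bleed-through is the obvious concern, and your single-dye samples already address it. Sizing AXIN1/APC bodies with HEK293 in the methods does recall another problem, in which a line's resident viral protein assembles objects that get credited to the host. In HEK293 cells, E1B-55k can pull endogenous AXIN1, APC, DVL2 and tankyrase into one large perinuclear aggregate. Labs report this unevenly, so anyone imaging those cells should check by co-staining, score such bodies separately, and confirm by knockdown and in another line.

That requires E1B-55k to be in the sample, though. Your HEK293 cells contribute only two verified coding sequences, and bacteria make the proteins. The viral protein has no route into your mixture.

Go ahead as planned. Keep the AXIN1 concentration, buffer, incubation time and imaging settings matched, and compare size distributions with and without the APC fragment.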